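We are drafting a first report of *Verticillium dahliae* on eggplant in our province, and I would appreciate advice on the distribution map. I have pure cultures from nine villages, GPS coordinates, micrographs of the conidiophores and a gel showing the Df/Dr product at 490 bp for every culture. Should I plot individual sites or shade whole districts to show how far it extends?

A 490 bp Df/Dr product is not unique to *V. dahliae*. The similar-looking *Gibellulopsis nigrescens* can produce it, as can *V. isaacii* and *V. longisporum* A1/D1, so every location remains provisional despite the fitting host and micrographs. Obtain ITS1/ITS4 reads for each village's cultures and see where they fall in a phylogeny of authenticated *Verticillium* species plus *G. nigrescens*. Require placement with *V. dahliae* and no A1f/A1r band, with *V. longisporum* DNA amplifying as the control. Then plot confirmed sites as points, marking unsequenced ones as presumptive.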